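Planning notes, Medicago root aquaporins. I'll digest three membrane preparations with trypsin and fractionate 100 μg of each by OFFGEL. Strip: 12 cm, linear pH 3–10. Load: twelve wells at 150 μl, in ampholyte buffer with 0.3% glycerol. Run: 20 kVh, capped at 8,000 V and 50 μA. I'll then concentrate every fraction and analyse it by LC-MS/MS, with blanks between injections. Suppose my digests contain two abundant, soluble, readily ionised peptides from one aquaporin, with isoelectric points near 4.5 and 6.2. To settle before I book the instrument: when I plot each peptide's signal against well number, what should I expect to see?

Each peptide migrates through the strip until its net charge is zero, then equilibrates with the liquid above. Twelve wells across pH 3–10 cover roughly 0.6 units each. Counting from the acidic end, pH 4.5 falls in well 3 and pH 6.2 in well 6, although strip alignment and errors in calculated pI could shift either by a well.

One difference from the standard conditions is the low glycerol. Glycerol raises viscosity and limits evaporation and water transport, but the immobilised buffers set the gradient. Dropping from about 6% to 0.3% lowers viscosity by roughly 15%, speeding migration and diffusion together, so the effects on focused width cancel. Substantial smearing would require wells to dry or lose electrical contact, which is unlikely in a properly covered run. Uneven final volumes matter little because each whole fraction is concentrated.

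Sequence differences do not cancel in the same way. Near pH 4.5, carboxyl groups make charge change steeply with pH, giving tight focusing. Near 6.2 the slope is shallower, especially without histidine, so that peptide should spread more. Ion suppression also varies between wells, since each holds different ampholytes and peptides. That can alter relative heights, but is unlikely to erase abundant, readily ionised peptides.

The plot should show two separate peaks, despite the shared parent protein. The pI 4.5 peptide should lie mostly in one or two wells around well 3. The pI 6.2 peptide should peak around well 6, probably with more signal in neighbouring wells. Distant wells should contain little of either, and the glycerol concentration needs no change.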